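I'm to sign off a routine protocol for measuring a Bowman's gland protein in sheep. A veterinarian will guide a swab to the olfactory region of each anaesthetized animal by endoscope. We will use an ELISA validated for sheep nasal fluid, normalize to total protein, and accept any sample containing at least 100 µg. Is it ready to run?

Antibody cross-reactivity would be the usual concern, but the assay is already validated in this species.

What bothers me is that our only quality criteria are location and quantity. Neither establishes origin when a secluded tissue shares its space with a larger secreting surface, whose protein can dominate the sample.

In people, cleft sponges give about a tenth as much of the gland marker LCN15 per unit protein as a small head-down lavage, probably through respiratory admixture. Sheep anatomy differs, so I can only suspect that our swabs will understate the gland protein while passing inspection.

I'll ask for a pilot first, with a swab on one side and a small pooled lavage on the other. The human method holds 1 mL of 37°C saline in the inverted nose for a minute, but the veterinarian must adapt volume and posture and protect the airway. We'll divide each target-to-protein ratio by that of respiratory mucus from the same sheep, adopt the better-enriched method, and make enrichment our acceptance criterion.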